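The blocker ZD7288 is used to ask whether a neuron's firing depends on a particular ion current. In thick, cool spinal slices it can need ninety minutes, probably partly because it penetrates slowly. An exposure copied from thin, warm slices makes dependent neurons seem resistant.

Addiction research has a comparable difficulty. Some rats take nicotine without preferring the lever that delivers it, and discriminate only in later sessions, when doses require more work. Dropping them after initial training undercounts learners. Each procedure stops observing when only the prompt cases have responded.

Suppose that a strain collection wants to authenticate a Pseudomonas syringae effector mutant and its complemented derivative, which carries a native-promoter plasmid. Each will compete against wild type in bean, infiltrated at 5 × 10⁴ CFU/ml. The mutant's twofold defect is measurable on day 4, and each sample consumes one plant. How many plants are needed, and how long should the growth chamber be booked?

The arithmetic conceals a decision about when to stop, and any response still developing at that point will be recorded as missing. A four-day booking corresponds to the brief drug exposure: it suits the defect, but may condemn a sound complemented stock. Extra replicates would only measure the premature answer more precisely.

In this system, rescue can be undetectable on day 4 and no more than partial on day 7, yet look complete on day 14. Plasmid dosage may be responsible, and the timing rests on few mutants, so treat it as a starting point.

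Book fourteen days from infiltration for each experiment, and declare the final harvest primary. Two competitions, three harvests and three replicates require 18 plants, or 54 across three experiments, before empty-vector controls. Accept the pair if, on day 14, the mutant remains attenuated while the complemented strain's competitive index exceeds the mutant's and has a reasonably narrow confidence interval including 1.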